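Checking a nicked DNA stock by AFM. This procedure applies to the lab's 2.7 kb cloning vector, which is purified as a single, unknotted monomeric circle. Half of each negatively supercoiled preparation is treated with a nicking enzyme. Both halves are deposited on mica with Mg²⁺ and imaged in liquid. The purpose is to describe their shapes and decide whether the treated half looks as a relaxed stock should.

Expect the nicked half to look more open. Nicking can increase clustering in small right-handed catenanes on this surface, because the partner ring induces a positive loop that negative supercoiling would otherwise oppose. This vector has no partner ring, so the ordinary interpretation applies.

1. Run both halves on an agarose gel. The nicked circle should migrate more slowly under standard conditions, which establishes its state independently of imaging.

2. Deposit both halves with the same buffer, concentration and incubation time. Surface binding affects shape, so unequal conditions would confound the comparison. Keep coverage low enough that neighbors seldom overlap.

3. Scan several fields at 0.5–1 nm per pixel. Fine sampling helps distinguish a true crossing from two segments lying close together.

4. Hide the sample names and classify every isolated molecule by its crossing regions and their branches. Keep an unclassified category, because discarding difficult molecules would make the sample seem more open than it is.

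5. Measure traceable contours and confirm that they are within about 7% of the expected length, roughly 920 nm. This identifies fragments, dimers and tracing mistakes.

6. Compare self-crossings per molecule and the fraction of open circles. The nicked half should have fewer crossings and more open circles. Expect a modest contrast, since supercoiled plasmids keep only a minority of their crossings with Mg²⁺. If it is too small to judge, repeat both depositions with Ni²⁺, which retains more writhe.

7. Accept the stock if the gel shows complete nicking and the treated molecules are predominantly open circles. If a supercoiled band and interwound molecules remain, repeat the digest. If many molecules have free ends, prepare a fresh stock, because both strands have been cut.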